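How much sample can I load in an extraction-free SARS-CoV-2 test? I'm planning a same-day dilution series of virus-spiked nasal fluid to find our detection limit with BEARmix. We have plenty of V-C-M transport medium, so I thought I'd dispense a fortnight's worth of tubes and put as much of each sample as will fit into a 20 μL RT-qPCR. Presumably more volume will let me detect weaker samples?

With that medium, extra volume works against you. V-C-M is Hanks-based, and more than about 1 μL inhibits BEARmix amplification. Switch to proteinase K in plain water, which lets you load about 13 μL and improves detection. Extracted, concentrated RNA is still more sensitive, so expect a higher detection limit than a column would give.

You can still dispense ahead, because dilute proteinase K is active after more than two weeks in water on the bench. Having it there first also means you can digest and heat with the lid on.

Stick with your same-day schedule. The RNA in spiked nasal fluid lasts three days in this liquid when it is subsequently extracted, but direct loading after storage is unvalidated. The heating below destroys detectable infectivity in cultured virus; with nasal fluid present, keep using infectious-sample precautions until your lab confirms inactivation.

Fill your tubes with 1 mL of 0.4 mg/mL proteinase K in water, add the samples and close them. Under suitable containment, give them 30 minutes at 37°C and 30 minutes at 75°C, then load 13 μL into each 20 μL reaction.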